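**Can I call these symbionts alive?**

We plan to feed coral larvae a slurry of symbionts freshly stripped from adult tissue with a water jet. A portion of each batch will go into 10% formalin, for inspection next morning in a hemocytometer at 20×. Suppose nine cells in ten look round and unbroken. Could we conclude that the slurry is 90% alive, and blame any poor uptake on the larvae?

**Best answer**

You are using appearance as a substitute for a direct test, presumably because the sample has been killed. But a treatment can abolish activity and leave a detectable difference standing. In RNA biochemistry, the detergent Empigen is expected to strip away indirectly bound proteins, yet one complex clamps around RNA so firmly that even its indirectly attached members still retrieve it. Such surprises are a reason to try the direct test.

Your harsh step is formalin, and your substitute probably errs upward, since cells killed during stripping may keep their shape. You could blame the larvae for a largely dead slurry.

Fixation need not prevent dye scoring. On limited evidence, and for no known reason, Symbiodiniaceae that enter 10% formalin alive stay golden-brown in trypan blue, whereas previously dead ones turn blue. Stain your fixed portions for five minutes at a final 0.16%, and calculate brown/(brown + blue). That estimates life at fixation, though it cannot prove an ability to divide. Check it with healthy cells, heat-killed cells and a half-and-half mixture, all fixed overnight. The mixture should read about half brown.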